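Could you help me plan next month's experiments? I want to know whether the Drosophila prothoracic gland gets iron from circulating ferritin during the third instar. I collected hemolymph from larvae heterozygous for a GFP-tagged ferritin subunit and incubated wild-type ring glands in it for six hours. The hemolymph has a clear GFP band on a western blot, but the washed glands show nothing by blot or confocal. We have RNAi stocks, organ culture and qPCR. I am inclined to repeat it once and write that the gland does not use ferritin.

Treat those blank glands as inconclusive. Divide tags per carrier by iron atoms per carrier. Your mixed cages probably have a few GFPs for up to 4,500 atoms, or roughly 1:1,000, whereas tagged fly transferrin gives about 1:1. The same iron supply could look a thousand times dimmer. GFP might also block receptor binding, which antibody amplification cannot fix. Neither explanation is proven, so measure whether usable iron arrives.

1. Change the recipients, which matters most. Knock down AGBE specifically in the gland to starve it of usable iron while preserving vesicle traffic. Heme precursors will glow red under ultraviolet light and fade as iron arrives. Your wild-type glands have no deficit to correct.
2. Bleed untagged donors raised on either iron-supplemented or iron-chelated food.
3. Culture brain-ring gland complexes in Schneider's medium with each hemolymph. Include medium alone as the baseline and co-cultured fat body, which supplies transferrin, as the positive control. Try 24–48 hours and let those controls set the duration. Morphology changes by day four.
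4. Measure red fluorescence and Alas transcript, which climbs when heme is scarce. Call it rescue when both fall below baseline. qPCR will catch partial responses that images miss.
5. Test ferric ammonium citrate and hemolymph from transferrin-1 knockdown donors. Confirm that fat bodies from those donors no longer rescue.
6. Add Evi5-deficient glands, whose impaired trafficking should make them resist rescue in culture.
7. Inject second instars with loaded horse spleen ferritin, iron-free ferritin, heat-denatured loaded ferritin, free iron or buffer. Evi5-deficient larvae are suitable because their block appears incomplete. Intact loaded ferritin should shorten their developmental delay most.

Ferritin is implicated if rescue needs iron-fed donors, persists after transferrin depletion, and is not matched by free iron. Describe that as indirect support. It does not prove endocytosis or uptake by healthy glands, other carriers remain possible, and injected ferritin could act through another tissue.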